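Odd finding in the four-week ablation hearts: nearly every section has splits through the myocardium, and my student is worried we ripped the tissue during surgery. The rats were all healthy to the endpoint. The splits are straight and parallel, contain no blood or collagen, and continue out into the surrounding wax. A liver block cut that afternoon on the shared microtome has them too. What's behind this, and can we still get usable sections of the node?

These are knife marks, almost certainly from a nicked or dirty microtome blade. Surgery could not split the surrounding wax or the liver, and a four-week-old tear would show scarring, so your student can relax. The tissue remaining in the blocks should be fine.

1. Fit a new blade, clean the holder, and cut a blank wax block. If lines persist, check the clamping plate for burrs or debris.
2. Chill the heart blocks on wet ice for 10 to 15 minutes, align each face carefully to minimize trimming, and cut slowly at 4 to 5 µm. Start with the least valuable.
3. If scoring returns, shift the blade sideways. Lines that move come from the blade, while lines that keep starting at the same spot in the tissue suggest something hard, such as calcified ablation scar. For calcium, surface decalcify for 15 to 30 minutes and rinse, remembering that acid can impair immunostaining.
4. Collect serial sections through the nodal region and keep them all. Stain about every tenth with Masson's trichrome to locate the node and scar beside the central fibrous body.

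The rat node is small, so check the existing slides before recutting to see whether you have already passed through it. If so, those sections are often still readable between the scores. Just exclude the splits from area measurements.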